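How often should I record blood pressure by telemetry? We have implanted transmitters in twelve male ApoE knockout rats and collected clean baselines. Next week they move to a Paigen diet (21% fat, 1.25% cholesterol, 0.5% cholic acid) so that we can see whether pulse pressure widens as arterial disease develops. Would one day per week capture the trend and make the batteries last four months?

Months of telemetry require months of survival, and that diet can wipe out a knockout cohort in under two weeks. The apparent cause is pulmonary edema following lipid overload. Animals are often simply found dead, although wild types eat the same food for months.

Weekly recording is reasonable, but settle the food first. Leave your implanted rats on chow, which already makes this genotype hypercholesterolemic. If mild lesions won't do, try a Western diet without cholate in a few unimplanted knockouts for a minimum of four weeks. Reports from different labs conflict, so see how your line responds.

Starting on the first day, inspect breathing and movement at least twice daily. Get lipids before the switch, around day five, then every week. Pull the diet if they keep soaring, and euthanize any animal breathing with effort. Necropsy losses quickly, with Oil Red O on frozen sections, and abandon the diet if there is edema or embolism. Only then switch implanted rats, keeping some on chow. Stay alert, because a pilot can miss late deaths.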